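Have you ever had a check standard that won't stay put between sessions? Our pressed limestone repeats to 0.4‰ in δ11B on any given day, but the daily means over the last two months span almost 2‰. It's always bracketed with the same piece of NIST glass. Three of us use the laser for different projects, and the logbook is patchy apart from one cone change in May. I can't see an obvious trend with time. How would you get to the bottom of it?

This is a common problem, and my best bet is that the offset between glass and carbonate changes with each day's setup. Bracketing removes drift, but the two materials respond differently to gas flows, plasma conditions and laser settings. With three users, that would give tight days and irregular jumps between them.

Start with the raw files and laser logs, which usually record what the logbook missed. Plot the daily means against spot size, fluence, gas flows, sensitivity, blank and operator, and compare before and after the May cone change. Check that everyone uses the same reference value and data reduction. Look too for days when the limestone beam was wider than the glass beam, since bracketing won't cancel that bias. It tends to raise δ11B on a Neoma MS/MS with a nanosecond laser, where diameters should match within 10 μm, but can lower it on older instruments.

Then spend a day trying to reproduce the spread. Run five bracketed limestone spots at your usual settings, then change the argon makeup flow by about 5% each way, followed by limestone spot size (holding the glass beam fixed) and fluence, returning to baseline between tests. Whatever moves the result by around 1‰ needs fixing in a shared method. Tune to a consistent plasma condition, such as U/Th near 1 on the glass and low oxides, rather than maximum boron signal.

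The next suspect is background. If low values go with weak boron signals, scan around mass 10 while ablating carbonate, because scattered Ca and Ar ions raise that baseline on many instruments. Correct it using carbonate standards with different B/Ca. If the values follow the gas blank instead, clean the cell and lengthen the washout.

The third possibility is the standards themselves. Each day's spots probably cluster together, so a patchy or contaminated pellet can mimic a session effect. Measure widely separated areas of both pellet and glass in one run, and resurface or replace whichever varies.

If nothing stands out, normalise each session to a homogeneous carbonate reference and keep the limestone as an independent check. Until that tightens things up, quote the long-term scatter as your uncertainty, since 0.4‰ understates it.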